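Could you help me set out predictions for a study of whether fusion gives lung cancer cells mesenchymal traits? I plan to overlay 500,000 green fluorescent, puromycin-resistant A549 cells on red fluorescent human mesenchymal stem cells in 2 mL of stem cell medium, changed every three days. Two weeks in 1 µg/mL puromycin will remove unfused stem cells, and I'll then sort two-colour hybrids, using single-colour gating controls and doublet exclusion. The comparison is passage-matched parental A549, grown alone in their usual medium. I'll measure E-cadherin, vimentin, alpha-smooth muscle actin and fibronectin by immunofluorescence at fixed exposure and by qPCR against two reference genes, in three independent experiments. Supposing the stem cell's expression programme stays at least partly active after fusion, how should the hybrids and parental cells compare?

The natural prediction is that the hybrids will look more mesenchymal, since an active stem cell programme supplies vimentin, alpha-smooth muscle actin and fibronectin and tends to repress E-cadherin.

The hybrids also meet stem cell medium and secretions, including TGF-beta, which the parental cells never see. To overturn the prediction, though, that exposure would have to make them more epithelial, and it would more likely nudge them in the same direction as fusion. Puromycin should also kill the unfused stem cells within the first several days, with medium changes clearing their secretions well before sorting. Any lingering medium effect bears on how much of the shift you credit to fusion, which green-only cells from the same sort would show.

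The prediction therefore holds. Compared with parental A549, the hybrids should have higher vimentin, alpha-smooth muscle actin and fibronectin and lower E-cadherin, by both qPCR and immunofluorescence, with weaker E-cadherin staining at cell junctions.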